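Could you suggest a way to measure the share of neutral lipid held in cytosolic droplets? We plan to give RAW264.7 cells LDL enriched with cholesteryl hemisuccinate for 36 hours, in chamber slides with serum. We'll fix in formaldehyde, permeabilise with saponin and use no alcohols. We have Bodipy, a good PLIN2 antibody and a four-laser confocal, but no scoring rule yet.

The usual fear is extracting lipid during fixation, but your solvent-free preparation deals with that. I'm more concerned about letting PLIN2 decide identity in cells whose lysosomes may be impaired. A label that is selective in healthy material can take in other things in disturbed material. In stool from people with short bowels, for instance, several genes used to identify a bile acid pathway turn up when its products barely do, probably because other bacteria carry similar genes.

Your equivalent would be rings without droplets, which would inflate the cytosolic share.

With this cargo, PLIN2 can outline deposits that appear by other criteria to be endolysosomal. Nobody knows why, and not every lab finds it, so check yours for a lysosomal membrane. Co-stain for LAMP-2 and examine intensity profiles in single slices, setting the threshold so that droplets in acetylated LDL controls stay negative. Accept structures with PLIN2 and no LAMP-2 ring, then divide their summed volume by each cell's total Bodipy volume. List double-positive and unresolved structures separately.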